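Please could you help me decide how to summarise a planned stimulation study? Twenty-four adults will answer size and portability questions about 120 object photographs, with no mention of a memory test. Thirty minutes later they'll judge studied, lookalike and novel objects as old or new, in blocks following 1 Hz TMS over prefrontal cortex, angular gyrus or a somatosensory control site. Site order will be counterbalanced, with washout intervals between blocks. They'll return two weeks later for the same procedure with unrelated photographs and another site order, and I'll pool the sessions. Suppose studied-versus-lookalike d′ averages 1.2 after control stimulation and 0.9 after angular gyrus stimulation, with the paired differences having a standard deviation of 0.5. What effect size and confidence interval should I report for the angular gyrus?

Your participants will probably expect the memory test on their second visit and may study the photographs more carefully. However, encoding precedes stimulation, so any benefit applies to items tested under all three sites and largely cancels in the paired difference. To distort that difference, it would have to change susceptibility to TMS or push performance towards ceiling. A d′ of 1.2 corresponds to about 73% correct for an unbiased observer, and even a generous rough gain of 0.3 would bring that only to 77%. The size and portability questions already encourage deep encoding, so a large change in strategy's effect is unlikely.

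Timing could matter too, since the after-effects of 1 Hz stimulation typically last minutes to tens of minutes, while memory fades across blocks. Washout addresses the former and counterbalancing spreads the latter across sites. Modest residual carryover would tend to shrink the contrast rather than create it.

Trial numbers look compatible with your spread. If the 120 objects are split evenly across sites and between studied and lookalike probes, pooling gives about 40 of each per site. Sampling noise alone would then give paired differences a standard deviation of roughly 0.4, so 0.5 is plausible. Pooling improves each person's estimate, but your sample size remains 24.

The mean reduction is 0.30, with a standard error of 0.5/√24 = 0.102. Multiplying by the critical t of 2.069 gives a margin of 0.21. Report that angular gyrus stimulation lowered studied-versus-lookalike d′ by 0.30 relative to control, 95% CI 0.09 to 0.51, t(23) = 2.94, p ≈ 0.007. The standardised paired effect is Cohen's dz = 0.60, with a noncentral-t 95% CI of approximately 0.16 to 1.03. Describe it as pooled across both sessions, noting that the test could be anticipated in the second.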